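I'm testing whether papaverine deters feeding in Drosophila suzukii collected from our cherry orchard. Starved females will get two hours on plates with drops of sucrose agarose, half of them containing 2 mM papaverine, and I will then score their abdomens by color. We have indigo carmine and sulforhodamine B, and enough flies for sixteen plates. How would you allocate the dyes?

Give all sixteen plates the same pairing: sulforhodamine B in the papaverine drops and indigo carmine in the plain sucrose. Do not swap them. Papaverine can make indigo carmine less visible over time, so a female that ate blue papaverine food may look empty, or purely red if she sampled both foods. You would overstate deterrence and undercount feeders. Measure dye preference on extra plates of red versus blue sucrose. The fading has only been described qualitatively, but you can check it by leaving blue food with and without papaverine side by side.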